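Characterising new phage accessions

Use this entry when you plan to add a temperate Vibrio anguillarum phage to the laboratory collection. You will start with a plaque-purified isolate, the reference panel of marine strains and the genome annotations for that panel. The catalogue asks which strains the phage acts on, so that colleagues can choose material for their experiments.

1. Amplify the isolate separately on at least two strains. Its spot range can shift severalfold with the propagation host, so one lysate can badly undersell it.
2. Keep both hosts even when their annotated restriction-modification systems match. Such hosts can still yield stocks with different ranges.
3. Adjust the stocks to one titre within 10^8–10^9 PFU/mL, so that dose cannot explain a difference.
4. Spot 10 μL on triplicate lawns. Score clear, turbid or absent to keep weak zones distinguishable.
5. Include dilutions and uninfected host lysates. Zones that never resolve into plaques count only as inhibition, and zones shared with the control cannot alone be credited to the phage.
6. When profiles disagree, sequence both stocks for mutations or contaminants, and retest after CsCl purification to exclude soluble inhibitors. The gap can survive both checks.
7. Passage each differing stock through the other host. If, as is likely, a surviving gap comes from a non-genetic contribution of the host, the profiles should swap.
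8. Enter a separate range for every stock, labelled with its host.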